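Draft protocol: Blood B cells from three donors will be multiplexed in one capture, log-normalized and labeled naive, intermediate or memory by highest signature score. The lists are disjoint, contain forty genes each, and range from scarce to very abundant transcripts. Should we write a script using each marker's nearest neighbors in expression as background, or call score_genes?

Comments: Batch effects are the usual fear, but these cells share one capture. More relevant is that several scores compete while differing in a second quantity that feeds them, which can earn one an undeserved lead. Yeast screens meet this when volume gained is read as time spent waiting to divide: slow growers falsely appear to hurry.

Your equivalent of growth rate is transcript abundance. Binned controls fit abundant markers poorly, so score_genes shifts each list by a different amount. Even with disjoint lists, the one shifted highest can absorb the related states, leaving them undercounted. Take the first option as your default, in the form of Adjusted Neighborhood Scoring:

1. Pool the donors and sort genes by mean expression.
2. Discard markers among the top 50 genes.
3. For each signature, remove its genes from the ranking, and find the 100-gene window whose average best matches each marker.
4. In each cell, subtract the control mean from each marker and average the differences.
5. Confirm that every signature averages near zero, then assign the highest.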